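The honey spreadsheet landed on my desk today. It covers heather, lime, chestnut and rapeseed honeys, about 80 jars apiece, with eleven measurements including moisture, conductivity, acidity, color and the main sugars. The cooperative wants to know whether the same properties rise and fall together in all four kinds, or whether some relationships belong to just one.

My first impulse is to run four PCAs and call components shared if their congruence reaches .95. But each solution would chase its own noise, and rotation might leave general and honey-specific patterns blended. Even the best rotation can miss exact sharing something like half the time. A .89 would settle nothing.

What I need is the price, in lost fit, of making some loadings identical. Common and cluster-specific simultaneous component analysis gives me that.

I'll standardize within each honey type. With only four types, each is its own cluster, so I needn't search over assignments. For the total component count Q, I'll ask what the chemistry suggests. If I have to use a scree plot, I'll carry the runner-up along too, since scree often picks too few.

My model is Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ. C contains Q−s common loading columns, Bᵢ contains s specific ones, and the scores Fᵢ are uncorrelated with unit variance within each type.

Pooled PCA gives my starting C, and PCA of each type's residuals gives Bᵢ. I take the SVD Xᵢ[C, Bᵢ] = UDVᵀ and put Fᵢ = √nᵢ·UVᵀ, where nᵢ counts jars. Then I refresh C by regressing all stacked measurements on the common scores, and Bᵢ by regressing that type's measurements on its specific scores. I loop until the fit settles.

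For every s from 0 to Q, I'll calculate R(s) = 1 − residual sum of squares / total sum of squares. I want the largest [R(s)−R(s−1)]/[R(s+1)−R(s)], but must look at the curve because that ratio can never choose all shared or none shared. If Q is below four, I'll take the smallest interpretable s after which gains are slight.

I'll rotate C and each Bᵢ separately, check that restarts agree, and report C as shared. Merely similar patterns could end up there, so I'll examine the neighboring splits. I should also tell the cooperative that performance with four groups is untested, and that the model cannot represent correlated common and specific scores.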